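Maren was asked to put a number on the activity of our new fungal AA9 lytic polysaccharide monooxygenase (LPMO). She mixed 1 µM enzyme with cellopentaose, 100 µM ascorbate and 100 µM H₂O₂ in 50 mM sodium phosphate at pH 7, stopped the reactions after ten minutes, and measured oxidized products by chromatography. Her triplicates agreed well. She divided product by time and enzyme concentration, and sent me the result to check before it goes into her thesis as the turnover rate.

That number could pass off a short-lived enzyme as a slow one. The reaction may have ended within seconds, through peroxide depletion or inactivation. In some LPMOs, phosphate hastens inactivation and slows copper reduction about tenfold, yet spares the initial rate on abundant soluble substrate. Each reduction supports roughly twenty cleavages, so slow reduction costs product only when re-reduction cannot keep up.

Maren should redo the measurement in phosphate, MOPS and Bis-Tris at matched pH and temperature.

1. Record whole progress curves by peroxide electrode or rapid quenching. Dilute the enzyme until the opening slope is resolved, perhaps to 50 nM.
2. If a curve levels off with peroxide left, add fresh enzyme. Renewed consumption indicates inactivation.
3. Vary ascorbate from 25 to 800 µM, then vary cellopentaose separately. A buffer gap that widens as either falls suggests limiting reduction.

She should report initial rate and total turnover separately for each named buffer. No correction factor can rescue her endpoint. Few enzymes have been examined, and hers may prove insensitive.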